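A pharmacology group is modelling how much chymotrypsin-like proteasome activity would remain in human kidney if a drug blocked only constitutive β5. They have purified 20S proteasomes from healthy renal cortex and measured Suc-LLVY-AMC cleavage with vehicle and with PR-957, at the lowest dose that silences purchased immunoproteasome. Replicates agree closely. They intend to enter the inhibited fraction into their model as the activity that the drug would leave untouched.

The model needs the β5i share, f, so consider how the signal arises. Define inhibition as I = 1 − treated rate/vehicle rate. Let a be the activity share of single intermediates (β1–β2–β5i), and b that of immunoproteasomes plus the similarly sensitive double intermediates (β1i–β2–β5i). Then f = a + b. If activities add,

I_sample = (1 − f)I_standard + a·I_single + b·I_immuno.

Reading I_sample as f requires I_standard = 0 and I_single = I_immuno = 1. But single intermediates need more PR-957, so the chosen dose misses a(1 − I_single). The model would exaggerate the drug's effect on kidney.

Rearranging gives

I_sample − I_standard = a(I_single − I_standard) + b(I_immuno − I_standard).

Therefore f = (I_sample − I_standard)/(I_reference − I_standard) gives a lower estimate with immunoproteasome as reference and an upper one with single intermediate.

These converge when both are fully blocked. Titrate all four purified subtypes and the sample from 10 nM to 10 µM under matched conditions, choose the dose that blocks single intermediate while sparing standard proteasome, and model both estimates. This is unvalidated in tissue, so check whether β5i immunodepletion lowers the resistant activity.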